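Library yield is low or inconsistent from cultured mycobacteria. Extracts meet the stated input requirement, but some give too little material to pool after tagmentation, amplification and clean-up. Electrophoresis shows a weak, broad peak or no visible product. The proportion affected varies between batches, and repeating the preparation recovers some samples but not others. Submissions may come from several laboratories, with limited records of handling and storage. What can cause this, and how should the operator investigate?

The likeliest explanation is that the extracts contain less usable DNA than reported, or carry inhibitors. Consider these causes in order:

- Input may be overestimated, because absorbance also counts RNA and single-stranded DNA from boiled preparations. Remeasure with a double-stranded DNA fluorescence assay and adjust the input.
- Cell wall material, CTAB, phenol, ethanol or EDTA can inhibit the enzymes. Repurify with beads and elute in 10 mM Tris, pH 8.
- Harsh heating, prolonged bead beating or poor storage can degrade DNA. Check its size and re-extract if it is mostly below about 1 kb.
- Clean-up losses are likely when a straight repeat succeeds. Resuspend beads fully, check ratios, use fresh 80% ethanol and avoid overdrying.
- The lysis reagent may be incompatible. M. tuberculosis extracts made with Xpert sample buffer can fail despite high yields and purification, whereas precipitated, bead-cleaned GenoLyse extracts can work despite the alkali. Ask what submitters used, and screen by PCR for a roughly 600 bp mycobacterial target, though a positive does not guarantee a library.
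- GC-rich templates can amplify poorly. Verify the cycler programme and match cycle number to measured input.

To separate these, run a few failed extracts as received, repurified, and spiked with good mycobacterial DNA, alongside that control alone. Measure yield before and after clean-up. Rescue by purification or suppression of the control indicates inhibition, while a working spike with a failing extract implicates DNA quantity or integrity. Failure of the control alone points to reagents or technique.

Tabulate failures by submitter, extraction method, batch and reagent lot. For persistent failures, request a fresh heat-inactivated pellet and extract it in house, recording the inactivation method and storage.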